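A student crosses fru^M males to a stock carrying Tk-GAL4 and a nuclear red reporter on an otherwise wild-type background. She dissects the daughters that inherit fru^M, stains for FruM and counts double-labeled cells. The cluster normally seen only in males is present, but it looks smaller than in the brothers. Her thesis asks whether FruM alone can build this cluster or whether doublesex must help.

**1. What would most people try first, and why is it premature?**

They would manipulate doublesex, assuming that the daughters already show everything FruM can do. However, these daughters are fru^M/+, a genotype that specifies the Tk-GAL4 cluster incompletely. The same single copy over the fru^4-40 deficiency gives the male complement of roughly five or six cells per hemibrain.

**2. Does the number of FruM-producing copies explain the difference?**

It does not. Both female genotypes have one copy, as do +/fru^4-40 males, whose cluster is normal. The second allele matters for reasons that remain unresolved.

**3. What should she do next?**

She should put fru^4-40 into her reporter stock and repeat the cross. She should count fru^M/fru^4-40 and fru^M/+ females separately, alongside females lacking fru^M and males that are +/+, +/fru^4-40 and fru^M/fru^4-40. If she needs a recombinase, Otd-nls:FLPo is preferable to fru^FLP, which is itself a hypomorphic fru allele. Recovery over the deficiency implicates the allele combination, whereas a remaining deficit makes doublesex worth pursuing.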